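## Two identical coats can order differently from one thick coat

Two blade coats of the same block copolymer can anneal into a different structure from one coat of equal total thickness. In PS-b-PMMA on a neutral substrate, one 160 nm coat gives randomly oriented cylinders, while two 80 nm coats give vertical cylinders through the whole film. Inverse cylinders, where polystyrene is the minority block, go the other way: they stand vertically in one coat and lie flat in two. Both differences remain after 20 minutes at 250 °C.

Watch for this whenever you recoat to reach a target thickness, replace two passes with one, or vary the number of coats within a thickness series. Assuming that annealing erases coating history can cost you the orientation you need, or lead you to blame thickness for the change.

## Why the second pass matters

In stacks of unlike block copolymers, domains form before the layers fully mix. A possible explanation for identical coats is similar: a weak boundary lets each order briefly as a separate thin film, and that orientation survives when they join. Alternatively, the different solvent exposure and drying could set the orientation.

## Which films are affected

The lasting difference occurs in both cylinder-forming versions of this polymer. Its lamellae can first form a crisscross structure in two coats, but end up vertical after the same long anneal with either one coat or two. Other chemistries, non-neutral substrates, additional coats, spin coating and solvent annealing fall outside this known range, so run the comparison below before treating coats as interchangeable there.

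## Choosing one coat or two

In the system above, use two 80 nm coats for vertical PMMA cylinders through a 160 nm film, and use one coat for vertical inverse cylinders.

Workable coating conditions are 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Toluene can redissolve the first coat, so confirm that your settings leave it largely intact.

For any other recipe, make a few one-coat and two-coat films of your polymer at the same measured total thickness. Anneal them together under your usual conditions and compare cross-sections.

If the films match, treat the two methods as interchangeable for that recipe only. If they differ reproducibly, choose the number of coats that gives the structure you want and fix it in your protocol.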